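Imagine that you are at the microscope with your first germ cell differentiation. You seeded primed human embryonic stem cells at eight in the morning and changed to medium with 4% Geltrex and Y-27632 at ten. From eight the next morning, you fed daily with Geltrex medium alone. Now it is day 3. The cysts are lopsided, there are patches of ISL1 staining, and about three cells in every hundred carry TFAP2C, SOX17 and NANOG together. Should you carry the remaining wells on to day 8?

You should, and let us see why. When does this kind of culture fail to make germ cell-like cells? The classic case is when the cells spend a whole day attaching before any matrix is laid over them. You then get epiblast-like or amniotic cysts, with no germ cell-like population.

Now look at your clock. Eight to ten is two hours, and the ROCK inhibitor stayed in until the following morning. Your overlay went on early, so you can take the staining at face value. A few percent is what we expect on day 3. Those lopsided cysts fit a mixture of lineages, and the ISL1 patches are the amnion-like cells that induce germ cell fate next door.

So keep feeding every day with fresh 4% Geltrex, mixed cold, without Y-27632. On day 8, count the cells positive for both TFAP2C and SOX17, divide by all cells, and confirm identity with NANOG. Expect something like a fifth. Remember that these resemble early germ cells, and their ability to make gametes has not been shown.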